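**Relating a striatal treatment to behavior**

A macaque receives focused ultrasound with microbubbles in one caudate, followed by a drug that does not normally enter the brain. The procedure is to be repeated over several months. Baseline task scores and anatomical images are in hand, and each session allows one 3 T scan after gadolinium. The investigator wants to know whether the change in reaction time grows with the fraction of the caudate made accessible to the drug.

That fraction depends on distinguishing leaked gadolinium from gadolinium still circulating. Acquire T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), in which moving blood loses signal during the echo train while enhancing tissue stays bright. MPRAGE can conceal faint gray matter leakage within its strong tissue contrast. FLASH evens out the background, but its bright vessels can enlarge the outline. Either error distorts the relationship with behavior.

Use TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels, with the vendor's T1 echo train. Give 0.1 mmol/kg gadolinium. Select the scan delay from repeated pilot images, then hold both the sonication-to-injection and injection-to-scan intervals constant.

Register to a pre-contrast MPRAGE and trace enhancement along the entire beam. Divide the enhancing caudate volume by the total caudate volume, and plot reaction time change against this fraction. Record putamen involvement separately, since it may also affect behavior.

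The benefit is unquantified and varies between laboratories. Verify that large vessels are dark, and add a gradient echo comparison during piloting.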